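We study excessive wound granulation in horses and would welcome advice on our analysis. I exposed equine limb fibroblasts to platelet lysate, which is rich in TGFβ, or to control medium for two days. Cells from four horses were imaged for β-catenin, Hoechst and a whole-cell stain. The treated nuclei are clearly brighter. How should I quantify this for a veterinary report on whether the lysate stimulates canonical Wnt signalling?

A quick comparison of nuclear brightness could credit the lysate with Wnt activation when it has only increased the amount of β-catenin. TGFβ can do that throughout a fibroblast, and an antibody against the "active" form can mislead you in the same way.

Measure nuclear enrichment instead. Draw nuclei from Hoechst, draw cell borders from your whole-cell stain, and use the area between them as cytoplasm. Image cells stained without primary antibody to obtain a background for each region. Each cell's score is (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background). Doubling the signal in both regions leaves this unchanged.

Compare median scores within each horse, and present the two intensities alongside. If lysate flattens the cells, see whether a narrow perinuclear ring agrees. Add a GSK3 inhibitor control to show what activation looks like with your antibody.

Brighter nuclei with a higher score favour activation, whereas general brightening without one shows only accumulation. Results vary among labs and may not carry over to horses, so confirm with equine AXIN2 qPCR, keeping serum equal between groups.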